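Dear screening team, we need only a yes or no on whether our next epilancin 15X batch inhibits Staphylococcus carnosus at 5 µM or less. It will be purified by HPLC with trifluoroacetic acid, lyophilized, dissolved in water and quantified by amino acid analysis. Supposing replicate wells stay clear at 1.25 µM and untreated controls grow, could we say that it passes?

Ions carried over from purification can distort a charged compound's apparent potency, so the direction of the error matters. Residual trifluoroacetate makes this peptide seem weaker, though no one knows how. That is why accurate potency measurements call for three or more lyophilizations from 2 mM HCl beforehand.

Your sample may well be affected, but this could only produce a false failure, and micromolar trifluoroacetate would not clear the wells itself. Inhibition at a quarter of your limit would therefore be a sound pass. Send the water stock as planned.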